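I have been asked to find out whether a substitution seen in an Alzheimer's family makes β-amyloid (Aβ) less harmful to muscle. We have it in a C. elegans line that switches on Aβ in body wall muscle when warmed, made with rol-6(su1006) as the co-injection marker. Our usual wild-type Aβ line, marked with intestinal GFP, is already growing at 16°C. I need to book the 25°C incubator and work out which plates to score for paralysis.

Ordinarily I would run the new line beside our usual one, but that could make an ineffective substitution look protective. Rollers, for all their awkward movement, paralyze later than intestinal GFP worms carrying the same Aβ construct. I therefore need a Roller line expressing wild-type Aβ in the same temperature-sensitive smg-1 background. I will warm both Roller lines together, find when half of each is paralyzed, and subtract the reference time from the variant time. The marker delay is known from only a few strains, so I cannot simply deduct a standard allowance.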